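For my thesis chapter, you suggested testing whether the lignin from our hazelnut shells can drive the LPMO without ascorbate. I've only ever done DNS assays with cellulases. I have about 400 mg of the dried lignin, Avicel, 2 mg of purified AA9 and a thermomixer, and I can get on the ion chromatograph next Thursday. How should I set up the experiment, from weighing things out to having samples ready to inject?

I'd run 500 µL reactions in 2 mL tubes, with 10 mg/mL Avicel, 10 mg/mL lignin and 1 µM AA9 in 50 mM sodium acetate, pH 5.5, for 24 hours at 40 °C and 1,000 rpm. Use your enzyme's preferred pH and temperature if known. Start by Monday to leave room for a repeat, and skip DNS, which is too insensitive here.

Prepare six conditions in triplicate, all containing Avicel: lignin, no donor and fresh 1 mM ascorbate, each with and without enzyme. That uses 30 mg of lignin and roughly 0.15 mg of protein. Unless the AA9 is already copper loaded, incubate about 0.5 mg with a threefold molar excess of CuSO4 for 30 minutes, desalt it and remeasure the concentration.

Grind the lignin finely and weigh 5 mg into each lignin tube. Keep it dry until the enzyme is ready, since a day's warm soak with the cellulose can lower the yield. That isn't true of every system, so if you need to mix ahead, check against freshly mixed tubes. Add 100 µL of 50 mg/mL Avicel, pipetted from a stirring suspension with a cut tip, then 50 µL of 0.5 M buffer and enough water to reach 500 µL after all additions. Check the pH in a spare tube, since lignin can shift it. Warm for ten minutes, add the enzyme, then add ascorbate to its controls and cap tightly.

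To stop, spin for five minutes at full speed and pass the supernatant through a 0.22 µm filter, which separates the enzyme from the Avicel. Freeze at −20 °C. On Thursday, thaw, mix, spin and transfer about 100 µL into vials. Confirm beforehand that the instrument is set up for HPAEC-PAD with a CarboPac PA1 or PA200 and an acetate gradient in NaOH. Bring cello-oligosaccharide standards, plus oxidized ones if available, and book an overnight sequence.

Inject an ascorbate reaction with enzyme first to locate the oxidized products, which generally elute after the native oligomers. Your lignin works if those peaks clearly exceed both the no-donor and no-enzyme controls. If only ascorbate works, try 25 mg/mL lignin for 48 hours. If it fails too, check copper loading and try phosphoric acid swollen cellulose, an easier substrate.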